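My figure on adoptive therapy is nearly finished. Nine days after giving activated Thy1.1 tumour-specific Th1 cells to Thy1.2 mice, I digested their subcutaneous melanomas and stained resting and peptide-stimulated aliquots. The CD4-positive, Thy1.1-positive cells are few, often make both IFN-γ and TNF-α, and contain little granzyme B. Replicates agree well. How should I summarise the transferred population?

Regate before summarising. Donors in tumours can include many CD4-negative cells with greater killing activity and less cytokine co-production, so your figure may understate numbers and cytotoxicity while inflating polyfunctionality.

Take all live Thy1.1-positive singlets, setting the boundary on tumours from mice given no cells. Only then split by CD4, reading the proportions from resting aliquots because restimulation can lower it. Show counts, granzyme and cytokines overall and per subset. The effect is not established in every model, and if your negative fraction proves negligible, the figure stands.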